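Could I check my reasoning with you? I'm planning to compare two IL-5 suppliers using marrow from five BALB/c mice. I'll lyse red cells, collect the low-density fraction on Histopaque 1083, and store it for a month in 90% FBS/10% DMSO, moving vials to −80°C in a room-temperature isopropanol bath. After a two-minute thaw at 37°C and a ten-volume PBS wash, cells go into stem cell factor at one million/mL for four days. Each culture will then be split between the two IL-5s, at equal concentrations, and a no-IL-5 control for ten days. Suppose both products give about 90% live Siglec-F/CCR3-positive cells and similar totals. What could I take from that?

My first thought is whether freezing could remove the progenitors I need. An isopropanol container starting at room temperature gives roughly the usual degree-per-minute cooling, and serum with 10% DMSO, a month at −80°C and a quick thaw generally preserve marrow progenitors well. Mature granulocytes suffer most, and I don't need those. Some progenitor loss could reduce absolute yield, but each culture is split after thawing and recovery, so both products inherit the same loss. To undermine the comparison, damage would have to leave very little capacity to respond, which is hard to reconcile with a good yield of live eosinophils.

Could 90% merely reflect selective survival, or differentiation that needed no added IL-5? I would check absolute counts against the day-four input and the no-IL-5 arm. I expect that control to contain few live eosinophils after ten days. If so, abundant Siglec-F/CCR3-positive cells in both treated arms are convincing evidence of IL-5-driven production.

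The remaining limit is dose. At a customary concentration of around 10 ng/mL, the response may be near its plateau, so products differing severalfold in specific activity could give similar totals. That limits a claim about potency, but it doesn't weaken the practical comparison at the concentration tested.

I would conclude that both IL-5 lots support eosinophil production comparably from this frozen marrow at this dose, provided the paired results agree across the five mice and the control stays low. It would be reasonable to choose on price or availability. I would only add a dilution series if I wanted to claim equal potency or use less cytokine, and a functional assay if later work depended on a particular eosinophil response.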